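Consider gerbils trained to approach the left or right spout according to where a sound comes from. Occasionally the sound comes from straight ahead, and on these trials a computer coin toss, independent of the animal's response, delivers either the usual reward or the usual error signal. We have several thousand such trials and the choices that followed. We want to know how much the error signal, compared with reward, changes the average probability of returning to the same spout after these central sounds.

Suppose an animal is either attending or stuck on one side. Let d be the fraction of trials with a given outcome that come from the stuck state. Then:

P(repeat | outcome) = d·P(repeat | stuck, outcome) + (1 − d)·P(repeat | attending, outcome).

Ordinarily, stuck animals fail far more often than attentive ones, so d is much larger for errors than for rewards. Because stuck animals nearly always repeat, the first term can overwhelm real switching in the second. That is when a latent-state model is needed to separate the trials.

Here a coin sets the outcome. By Bayes' rule:

d = P(outcome | stuck)·P(stuck) / P(outcome) = P(stuck).

Both outcomes thus sample the same mixture of states, and errors cannot preferentially pick out inattentive spells. The plain comparison answers the question. For each gerbil, take all central-sound trials and compute:

Δ = P(repeat | error signal) − P(repeat | reward).

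Report the mean with an interval across animals. A negative Δ means that the error signal, on average, causes more switching than reward does.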